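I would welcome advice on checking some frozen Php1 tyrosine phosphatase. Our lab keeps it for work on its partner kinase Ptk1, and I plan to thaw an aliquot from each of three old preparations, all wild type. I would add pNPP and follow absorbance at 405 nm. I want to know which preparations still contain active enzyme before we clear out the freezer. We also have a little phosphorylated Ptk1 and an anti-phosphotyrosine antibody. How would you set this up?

Your pNPP assay will do the job. Testing on Ptk1 becomes necessary when someone wants to call a mutant dead, because a variant such as H64A gives nothing on artificial substrates and still dephosphorylates the kinase in vitro. Your preparations are wild type, and you are looking for evidence that they are active. Turnover of an artificial substrate is sufficient for that, so save the kinase and antibody.

Use a buffer at pH 8.0 containing 1 mM MnCl2, since perfectly good Php1 looks inactive on pNPP at pH 7.0 or without a suitable metal. Put equal amounts of protein from each preparation into replicate wells, and include wells with the same buffer and no enzyme. Add a recent working preparation as a positive control if you have one.

Start the reactions with pNPP and follow absorbance at 405 nm at 37°C. Take the slope of the early, linear part of each trace and subtract the no-enzyme slope. Mark each preparation that rises clearly above background as active, and keep it.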